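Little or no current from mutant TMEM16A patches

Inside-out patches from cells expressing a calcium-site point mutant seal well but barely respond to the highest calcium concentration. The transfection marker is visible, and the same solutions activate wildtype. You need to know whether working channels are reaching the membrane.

The channels may be present but insensitive to calcium, and strontium shares that weakness. Switch to the activator that the mutations disturb least, however poor it looks on wildtype. Cadmium needs about 1,000 times the concentration of calcium there, but can open mutants that resist both other ions. No cysteine substitution is necessary.

Apply about 10 mM CdCl₂ last, leaving out chelators. Micromolar doses are inadequate. Verify reversal on washout and no response in untransfected patches. Activation indicates surface channels with defective calcium activation. Continued silence is inconclusive, especially after rundown.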